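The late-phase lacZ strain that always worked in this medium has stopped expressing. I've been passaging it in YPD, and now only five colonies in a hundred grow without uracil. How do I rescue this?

Your strain has almost certainly lost its URA3 plasmid. YPD supplies uracil, so cells that drop the plasmid survive and gradually take over. With only 5% still Ura+, you would expect about a twentieth of the usual signal at best.

The cleanest rescue is to streak an early glycerol stock onto uracil dropout plates with 2% glucose and grow for two to three days at 30 °C. If you have no stock, use the colonies that grew without uracil, since they probably still carry a working plasmid. Restreak four to six of them on dropout plates, grow each overnight in selective liquid, and test them in your usual medium at the usual late time point. Include a strain without lacZ as a negative control, and freeze a good expresser straight away in 15 to 20% glycerol at -80 °C.

Test several because growth without uracil only proves that the marker is there. If they are all Ura+ but stay negative in an ONPG assay or X-gal filter lift, first check that the glucose has really run out, as many late-phase promoters stay off until it does. Then streak them on glycerol plates, because petites can accumulate during passaging and cannot grow after the diauxic shift. If they respire normally, suspect a rearranged reporter, and transform verified plasmid into a fresh parent strain, which takes under a week. Should the construct be integrated rather than on a plasmid, it has probably looped out between repeated sequences, and the same rescue applies.

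From now on, keep plates and precultures under selection, and start from the freezer every few weeks instead of passaging. If the expression run needs rich medium, use it for that final culture only, as a single run usually loses little enough plasmid to work well. Plating on both YPD and dropout at harvest will tell you how much you retained.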